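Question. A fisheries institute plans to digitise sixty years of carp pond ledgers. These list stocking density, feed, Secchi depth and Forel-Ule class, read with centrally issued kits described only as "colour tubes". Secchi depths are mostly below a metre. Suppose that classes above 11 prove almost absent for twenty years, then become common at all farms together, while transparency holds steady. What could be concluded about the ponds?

Model answer. All the sites depend on one supply of equipment, whose range is unstated. A device cannot report beyond its last standard, so extending it releases higher values everywhere at once. The earlier numbers pass validation because each is still a permitted value.

Here, brown ponds may have been scored as green until new kits arrived. The institute could then blame feeding or stocking for a browning that never happened. The position of the ceiling is suggestive, since the scale consists of the Forel set, classes 1-11, and the Ule set, classes 12-21, and older surveys may have used Forel alone without noting it.

No change in the ponds is therefore established. Nor is a cap proven, because the evidence for such caps is indirect and coastal, and green blooms can make ponds turbid without reaching 12.

Before removing outliers, compare periods at matched farm, season and Secchi depth. For each year, multiply the number of turbid samples by the share of comparable samples reaching 12 in full-scale years. Finding almost none where many are expected indicates a probable cap, particularly if 11s or blanks accumulate. Exclude those periods in full, even without a record of new kits, and test for a trend only from when Ule classes appear consistently.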